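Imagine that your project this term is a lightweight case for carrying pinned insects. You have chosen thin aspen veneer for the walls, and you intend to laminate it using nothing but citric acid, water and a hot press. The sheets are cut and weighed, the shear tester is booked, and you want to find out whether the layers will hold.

Your instinct will be to wet both sides of every joint. Leave one side bare. Here the wood's own polymers do the sticking, and in poplar, two equally coated surfaces are liable to split apart badly. We don't yet know why.

So give one face 134 grams of 50% solution per square metre, dry it, and lay untreated wood against it. Press at 180 °C, stepping up to 3 megapascals and back down. Those are poplar settings, so check that your aspen reaches one newton per square millimetre in dry shear.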